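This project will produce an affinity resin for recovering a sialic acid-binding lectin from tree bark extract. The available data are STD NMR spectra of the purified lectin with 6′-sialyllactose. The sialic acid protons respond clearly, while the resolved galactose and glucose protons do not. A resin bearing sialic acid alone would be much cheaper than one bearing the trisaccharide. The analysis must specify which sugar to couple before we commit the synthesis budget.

We will establish the minimal ligand first, because an STD-silent galactose can still make essential contacts through hydroxyls or near overlapped protons. Omitting it could yield a resin that captures little lectin.

We will test 6′-sialyllactose, 3′-sialyllactose and sialic acid's α-methyl glycoside separately, each at 2 mM under matched conditions. If the glycoside binds, the monosaccharide resin will proceed to a pilot. If only the parent binds, we will retain galactose and its linkage. If both trisaccharides bind but the glycoside does not, we will also retain galactose. Competition experiments will check the choice before synthesis.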